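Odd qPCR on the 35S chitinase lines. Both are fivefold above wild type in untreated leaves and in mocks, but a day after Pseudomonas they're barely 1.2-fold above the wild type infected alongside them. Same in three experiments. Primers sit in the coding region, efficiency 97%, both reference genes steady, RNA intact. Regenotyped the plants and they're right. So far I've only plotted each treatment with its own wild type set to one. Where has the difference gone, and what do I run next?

Most likely the difference has been swamped by the plant's own chitinase. Many chitinases are strongly induced by Pseudomonas, and coding-region primers count both native and transgene transcripts. If wild type starts at 1 and your lines at 5, the transgene contributes 4. Induce the native gene twentyfold and you get 24 against 20, exactly 1.2-fold, with the transgene unchanged. Setting each wild type to one hides that rise.

Before running anything, replot your existing data with mock wild type as the single calibrator. If infected wild type rises about twentyfold, that fits. If it barely rises and the lines fall towards it, transgene RNA really has dropped.

Then run the same cDNA with two specific primer pairs. For the transgene, pair a coding primer with one in the tag or the transcribed part of the terminator. For the native gene, use a UTR absent from the construct. Check efficiencies and include no-RT controls, since transgene DNA will amplify too. Wild type should be blank with the transgene pair. A steady transgene and a soaring native gene settle it.

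Output from 35S can itself fall, hold steady or rise within a day of Pseudomonas infiltration. Labs differ for unknown reasons, so check yours by dividing each line's infected transgene level by its mock level. If it does fall, sample mock and infected leaves at 0, 6, 12 and 24 hours, ideally alongside an unrelated 35S reporter. If both fall, suspect the promoter or a general drop in expression, and test UBQ10 under infection before switching to it. If only the chitinase falls, look at transcript turnover or silencing.

Even if the transgene is steady, your lines have little transcript advantage by one day, so any benefit probably comes from having the enzyme there beforehand. Check protein or chitinase activity against infected wild type at the early times and whenever you score disease, and claim overexpression only where it holds. Add a knockout if you want to test whether the gene is needed for resistance.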